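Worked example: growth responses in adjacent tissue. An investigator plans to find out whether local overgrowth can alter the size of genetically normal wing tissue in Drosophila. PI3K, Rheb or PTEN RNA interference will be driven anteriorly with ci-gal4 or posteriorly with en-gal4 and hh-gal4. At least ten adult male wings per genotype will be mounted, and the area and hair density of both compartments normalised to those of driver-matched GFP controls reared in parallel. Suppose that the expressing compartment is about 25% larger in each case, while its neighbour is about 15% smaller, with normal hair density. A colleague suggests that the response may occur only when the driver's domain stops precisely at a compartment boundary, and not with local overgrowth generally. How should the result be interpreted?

I would start with what the neighbouring compartment is being compared against. Its area is normalised to the same compartment in driver-matched controls, so it cannot look smaller merely because it makes up less of an enlarged wing. Driver effects, sex and rearing conditions are matched too. Since each wing cell makes one hair, 15% less area at normal density means about 15% fewer cells.

One thing the GFP controls don't cancel is transgene activity elsewhere in the animal, which might reduce growth systemically. That would have to shrink the wing by 15% with both anterior and posterior drivers, while sparing cell size, which nutritional or insulin-related reductions usually affect as well. It seems the less likely explanation, and would in any case concern how the effect reaches normal tissue. Leaky expression in the neighbour is a poor explanation because these transgenes should enlarge it.

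Your colleague is right that all three drivers share the anteroposterior boundary, which is also a signalling centre, so they don't test other geometries. But for that to overturn the finding, the boundary would have to produce the shrinkage without the overgrowth, and the controls have the same expression boundary. A response that required overgrowth to abut it would still be a response of normal tissue. Nothing here positively suggests such a requirement, and the lineage boundary is useful because it keeps expressing and normal cells from mixing.

I would interpret the result as showing that overgrowth of one compartment non-autonomously reduces the size of its genetically normal neighbour, through cell number, and that this works in both directions with three ways of activating the PI3K/TOR pathway. That answers the investigator's question. Whether arbitrary patches of overgrowth do the same is a follow-up for clones or a driver ending within a compartment, and the present conclusion doesn't depend on it.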